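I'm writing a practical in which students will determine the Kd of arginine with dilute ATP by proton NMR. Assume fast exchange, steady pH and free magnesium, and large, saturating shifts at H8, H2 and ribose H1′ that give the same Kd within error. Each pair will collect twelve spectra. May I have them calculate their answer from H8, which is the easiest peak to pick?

Yes, H8 is enough. Following a single proton becomes risky when other protons on the molecule give different apparent constants, as AMP's do with glycine or aspartate. Small or nearly linear shifts also constrain a fit poorly. Under your conditions, both base and sugar signals move substantially, level off and yield one Kd, while pH and free magnesium stay fixed. Choosing another of those peaks would leave the answer unchanged within error.

Have the students reference every spectrum consistently, tabulate H8 against arginine concentration L, and fit δ = δ₀ + Δδmax·L/(Kd + L) by nonlinear least squares. That expression applies when Kd is far above the ATP concentration. Otherwise, give them the quadratic binding equation, which allows for arginine taken up in the complex.

Spread the twelve samples from zero arginine through the bend and onto the plateau, so that both amplitude and Kd are determined. Ask for the fitted curve, its residuals and a confidence interval, and write the practical around H8 as planned.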